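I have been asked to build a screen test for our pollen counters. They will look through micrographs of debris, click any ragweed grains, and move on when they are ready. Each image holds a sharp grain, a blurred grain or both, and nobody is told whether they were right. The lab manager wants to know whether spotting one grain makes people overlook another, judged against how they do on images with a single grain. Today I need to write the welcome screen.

I had better not say that every image contains ragweed. Counters would keep looking until their first grain, yet feel free to leave before a second. Scores on lone grains would climb while the rate of finding both barely moved. Since lone grains are my baseline, I would exaggerate the cost of a first find. Without feedback, I cannot count on experience to override the wording. I will write, "There may be zero, one or two grains," let people advance without clicking, and add some grain-free images so that the statement is honest.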